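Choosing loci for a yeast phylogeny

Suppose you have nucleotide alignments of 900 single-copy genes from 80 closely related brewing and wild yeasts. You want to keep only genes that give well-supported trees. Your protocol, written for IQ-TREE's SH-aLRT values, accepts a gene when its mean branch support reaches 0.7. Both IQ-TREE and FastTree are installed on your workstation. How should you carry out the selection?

Mean branch support depends on the program as well as the gene. In nucleotide trees of closely related bacteria, FastTree's SH-like supports can average far above IQ-TREE's SH-aLRT values, so a cutoff that keeps about half the loci can keep about nine in ten after a switch. For yeasts this is a risk to check, and the default is to keep the program for which the cutoff was set.

Build each tree in IQ-TREE with ModelFinder, `-fast` and SH-aLRT supports. Average the internal branch supports, divide by 100, and keep genes scoring at least 0.7, a workable cutoff though not an established optimum. Then calculate the fraction retained, because a filter that passes nearly everything does little. Report that fraction with the program and cutoff.

If you need FastTree's speed, first score 30–50 genes with both programs on the 0–1 scale. Matching pass decisions justify switching. If only the rankings agree, try an adjusted FastTree cutoff and verify it on other genes, since this fix is unproven. If the rankings differ substantially, stay with IQ-TREE.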